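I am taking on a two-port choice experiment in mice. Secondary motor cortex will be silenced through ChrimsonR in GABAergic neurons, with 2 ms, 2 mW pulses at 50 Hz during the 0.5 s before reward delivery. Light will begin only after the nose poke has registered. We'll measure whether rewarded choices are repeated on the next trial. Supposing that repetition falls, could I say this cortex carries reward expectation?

Disrupted movement toward the port would be most people's objection, but the choice is complete before the light starts. What bothers me is that two different mental events sit side by side, separated only by my stimulus ending. Once inhibitory cells have been driven hard, the surrounding network can remain quiet for much longer than channel and synaptic kinetics would lead me to expect. There is no established explanation.

The event next door is the reward itself. If cortex is still offline when it arrives, a failure to register the outcome could reduce repetition, and I would mislabel it as lost expectation.

So I couldn't make that claim at 50 Hz without recordings. About 10 Hz can fully silence this cortex through ChrimsonR-expressing GABAergic neurons, and faster trains can carry inhibition into the next epoch. As that figure is thinly supported, I'll test 5, 10, 20 and 40 Hz with an optrode in awake mice of matching expression time, about 20 repeats each. I'll run the task at the lowest rate that nearly abolishes firing, after confirming that recovery occupies little of the reward period.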